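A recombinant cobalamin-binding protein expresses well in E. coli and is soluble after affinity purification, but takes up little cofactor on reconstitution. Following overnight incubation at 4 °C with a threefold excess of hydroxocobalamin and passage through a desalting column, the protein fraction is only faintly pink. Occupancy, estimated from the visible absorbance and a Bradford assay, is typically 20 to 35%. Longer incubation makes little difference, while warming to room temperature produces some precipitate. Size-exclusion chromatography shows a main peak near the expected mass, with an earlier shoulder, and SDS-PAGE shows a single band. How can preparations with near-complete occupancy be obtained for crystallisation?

Most likely, much of the apoprotein is soluble but misfolded or aggregated, given the plateau, shoulder and precipitation. I would supply cofactor earlier and then isolate the loaded monomer.

Express at 16 to 18 °C with about 0.1 mM IPTG, add 50 to 100 µM hydroxocobalamin to the lysis buffer, and purify cold in dim light with 5 to 10% glycerol. Finish with size exclusion, pooling by the ratio of visible to 280 nm absorbance.

First, though, run three checks on your existing material:

- Follow size exclusion at both 280 and about 355 nm. A colourless shoulder beside a well-loaded main peak implicates aggregation.
- Verify the occupancy, since Bradford can be out twofold and binding changes the cobalamin spectrum. Measure released cofactor as dicyanocobalamin (30,800 M⁻¹ cm⁻¹ at 367 nm, keeping cyanide alkaline) and protein by amino acid analysis.
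- Compare methylcobalamin, adenosylcobalamin and anaerobically generated cob(II)alamin, protected from light. Many base-off binders accept hydroxocobalamin poorly, so this becomes the leading explanation if yours is one. Hydroxocobalamin can also coordinate His tags and imidazole, so remove both for this test.

If occupancy stays low, unfold in 6 to 8 M urea with DTT and refold by dialysis with excess cofactor, or coexpress any known partner subunit or loading chaperone. High-resolution anion exchange can often separate the remaining apoprotein from holoprotein before crystallisation.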